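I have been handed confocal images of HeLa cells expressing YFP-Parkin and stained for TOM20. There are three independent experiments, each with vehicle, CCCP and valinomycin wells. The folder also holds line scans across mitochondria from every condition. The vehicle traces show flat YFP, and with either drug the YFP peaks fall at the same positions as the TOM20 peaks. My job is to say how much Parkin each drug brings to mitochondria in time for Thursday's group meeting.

My first thought is to measure enrichment inside a TOM20 mask. Could that miss anything here? It would if the protein collected in puncta beside mitochondria, as proteins carried on vesicles can. The recruited signal would then lie outside the mask, and dividing by a surrounding ring could even turn a gain into a loss. I would need to measure proximity in that case.

But the line scans already answer this. Parkin and TOM20 peak together, and they do so with both drugs, which matters because geometry can differ between treatments. The mask will contain the signal I want, so ordinary enrichment is adequate.

I will subtract background measured outside the cells, then segment TOM20 using one thresholding rule throughout. For each cell, I will divide mean YFP intensity inside the mask by mean YFP intensity in the remaining cytoplasm. Then I will average the cells within each experiment and compare conditions using the three experiment means. A representative line scan for each drug can go beside the plot.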